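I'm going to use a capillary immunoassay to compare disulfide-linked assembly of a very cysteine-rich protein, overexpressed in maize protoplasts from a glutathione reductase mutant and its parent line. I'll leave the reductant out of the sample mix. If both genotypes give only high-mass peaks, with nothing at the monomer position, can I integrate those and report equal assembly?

Not yet. With a protein this rich in cysteine, samples that differ can all read 100% oligomer, so check them under partial reduction. Match expression, bring reductant-free lysates to one protein concentration, and add β-mercaptoethanol to 4% final, keeping time and temperature identical. Don't assume the oligomers will survive the kit's heating step. Lower the dose for everyone if only monomer appears, and raise it if only oligomer appears. Once both are visible, load equally and compare oligomer peak area divided by the protein's total peak area, reporting it as oligomer remaining after treatment.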